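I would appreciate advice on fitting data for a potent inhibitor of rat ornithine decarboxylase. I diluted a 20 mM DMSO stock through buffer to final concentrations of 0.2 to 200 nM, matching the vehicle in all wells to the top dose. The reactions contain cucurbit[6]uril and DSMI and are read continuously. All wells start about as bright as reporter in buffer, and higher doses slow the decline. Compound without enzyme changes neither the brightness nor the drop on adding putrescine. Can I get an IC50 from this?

Most people would fit the initial slopes against dose, and that is the right choice here.

That approach fails when enough DMSO is present to compete with DSMI for cucurbit[6]uril. Around 0.056% costs about half the signal, and a typical 0.5% vehicle leaves little to measure, even in matched controls. Your top dose, however, is a 100,000-fold dilution of the stock, giving 0.001% DMSO. That is fivefold below the working limit of about 0.005%. The limit is approximate and depends on the setup, but your bright starting wells agree with it. Your enzyme-free controls also show that the compound leaves the reporter alone.

Use the traces you have. Fit the early, linear part of each, subtract any enzyme-free drift, and calculate percent activity as 100 times the treated slope divided by the vehicle slope. Fit a four-parameter logistic curve against log concentration, checking that your doses cover both plateaus. Report the IC50 with its uncertainty and with the enzyme and ornithine concentrations, since both can affect apparent potency.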